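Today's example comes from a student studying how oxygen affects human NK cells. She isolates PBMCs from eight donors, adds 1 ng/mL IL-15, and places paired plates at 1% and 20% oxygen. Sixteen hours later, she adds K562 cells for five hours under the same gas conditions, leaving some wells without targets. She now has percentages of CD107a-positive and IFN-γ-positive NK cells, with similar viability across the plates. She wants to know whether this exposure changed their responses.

Compare the two oxygen conditions directly within each donor, and take the result at face value. For each marker, the calculation is (stimulated − unstimulated at 1%) / (stimulated − unstimulated at 20%), using the percentages of positive NK cells.

You may remember that this comparison can mislead when PBMCs spend a week in low-dose IL-15. In that time, normoxic NK cells pass through several divisions and their cytokine production declines, while hypoxic cells hardly divide. Suppression that was visible on day 3 can give way to an apparent IFN-γ advantage by day 7, with degranulation about equal. In that setting, we choose the earlier harvest and check division history.

Now look at her clock. These cells were cultured for only 21 hours, including the challenge. Resting NK cells fresh from blood need longer than that to begin dividing in response to IL-15. Her controls cannot have lost output through successive divisions, so she needs neither a tracking dye nor a second harvest to interpret them.

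She can proceed in the ordinary way. First, she gates live, single, CD3-negative, CD56-positive cells, using consistent gates across each pair. Second, she subtracts each condition's own target-free background. Third, she checks that the control response is clearly above background, since a tiny denominator makes a ratio unstable. Fourth, she calculates the ratios and plots both arms with a line joining each donor's values. Finally, she estimates the average paired effect and its confidence interval, treating the eight donors as her replicates.

A ratio convincingly below 1 means that this exposure reduced the response. A ratio above 1 means that it increased the response, and a narrow interval around 1 means that it had little effect. She should report the finding as degranulation and IFN-γ production after overnight hypoxia, which is exactly what she set out to measure.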